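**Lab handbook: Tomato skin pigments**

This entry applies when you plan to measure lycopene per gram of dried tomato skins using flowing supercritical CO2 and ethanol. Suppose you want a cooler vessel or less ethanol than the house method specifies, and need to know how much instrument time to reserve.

1. Run both settings for twice the normal time, collecting timed fractions. Milder conditions lower the yield plateau for marigold esters, so extra time cannot be assumed to compensate here.
2. Assay against standards and plot cumulative lycopene per gram. Labs' results differ, so the milder setting's own curve must decide.
3. If it keeps rising, weigh the late yield against time and solvent, because near catch-up is possible.
4. If it flattens low, waiting adds little, so restore the house temperature and ethanol level.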